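Anything joined to a protein can obstruct its contacts or create new ones.

In yeast screens for genes whose extra copies correct a defect, a cloned fragment sometimes gives its protein a foreign tail. The tailed protein can rescue where the normal one cannot, for unknown reasons, and an unrelated detection tag can do the same.

In sensors built from hinged binding proteins, inserting fluorescent proteins into the most mobile loops can give fewer working designs than attaching them to the ends. The bulky inserts probably hinder folding or closure, even at sites that accept small dyes.

Both outcomes belong to the modified protein, though they are easily attributed to something else.

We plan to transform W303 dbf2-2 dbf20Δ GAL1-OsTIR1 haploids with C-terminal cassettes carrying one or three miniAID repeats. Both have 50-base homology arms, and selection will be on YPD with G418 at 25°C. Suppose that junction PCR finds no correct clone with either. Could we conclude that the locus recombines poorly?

Match the parts:

- The foreign tail or bulky insert corresponds to the uninduced degron.
- The altered carrier is Dbf2-2, already weakened and lacking its backup, Dbf20.
- The misread rescue or failed sensor corresponds to the missing colonies.

We could not conclude that, because correct integrants die, probably from too little kinase activity. Blaming recombination would waste time on longer arms.

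The sensor case might suggest using something smaller, but here one repeat is as lethal as three, without galactose or auxin. Instead, first introduce CDC14-TAB6-1, a dominant allele that loosens the nucleolar anchoring of Cdc14 and partly bypasses Dbf2. Sequence it, add 3×miniAID at 25°C, and verify that the dbf2-2 mutations remain. Spot clones at 30°C on YPD and on 2% raffinose, 1% galactose, with and without 0.1–0.25 mM auxin. Correct clones stop proliferating only on galactose plus auxin.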